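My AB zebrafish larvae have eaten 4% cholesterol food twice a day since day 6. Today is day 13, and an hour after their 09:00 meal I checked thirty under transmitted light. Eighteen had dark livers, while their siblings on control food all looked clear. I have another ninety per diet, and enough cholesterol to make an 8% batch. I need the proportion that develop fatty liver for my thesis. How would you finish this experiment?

Mixed counts like yours commonly arise when larvae are examined soon after eating. Lipid droplets darken the liver by scattering light, but in roughly a third of responders this may show only after food is withdrawn. Fat might be moving in from other tissues, although that is unproven.

Skip the 8% batch, which would still leave many fed larvae clear. Make this morning's meal the last, transfer both groups to fresh, food-free water at 11:00, and score at 11:00 on day 15. Resist finishing tomorrow, because one day adds little, whereas after two you can expect nearly all responders to show.

Photograph anesthetized larvae without changing the lamp, exposure or white balance. Alongside your count, divide each liver's mean gray value by that of the muscle beside it, reading lower values as darker. Controls must remain clear to rule out starvation alone, and Oil Red O on a subset should confirm lipid.

Because this schedule has limited evidence behind it, keep a dozen per diet in individual wells and image them today, tomorrow and on day 15. In your thesis, call the outcome fasting-associated steatosis after 48 hours.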